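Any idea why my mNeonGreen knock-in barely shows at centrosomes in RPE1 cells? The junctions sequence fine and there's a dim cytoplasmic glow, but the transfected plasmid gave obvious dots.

Most likely you're seeing the real endogenous level. Many centrosomal proteins are scarce, and a plasmid can supply vastly more. The glow may simply be autofluorescence, so first compare untagged parental cells at identical settings. Then consider these, in order:

1. The signal is below your detection limit. Use a 1.4 NA objective, phenol red-free medium, 0.3 µm z-steps and 300 to 1,000 ms exposures. Mark centrosomes in far red to avoid bleed-through.

2. Only some alleles or cells are tagged. Good junctions don't exclude this, so PCR across the insertion and isolate homozygous clones.

3. Recruitment depends on the cell cycle. Compare mitotic, cycling and serum-starved cells, since confluent RPE1 cells readily arrest.

4. The fusion is cleaved, mislocalized or missing from the relevant isoform. Check that the isoform, terminus and linker match your plasmid, and blot for a full-length product. If they differ, copy the plasmid's design.

The quickest discriminator is to stain parental and knock-in cells for the native protein, if you have an antibody, plus gamma-tubulin. Similar centrosomal staining points to detection or partial tagging, whereas weaker staining in the knock-in implicates the fusion.

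If it's simply dim, amplify with anti-mNeonGreen staining (GFP antibodies won't recognize it), or switch to HaloTag with a bright far-red dye for live imaging.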